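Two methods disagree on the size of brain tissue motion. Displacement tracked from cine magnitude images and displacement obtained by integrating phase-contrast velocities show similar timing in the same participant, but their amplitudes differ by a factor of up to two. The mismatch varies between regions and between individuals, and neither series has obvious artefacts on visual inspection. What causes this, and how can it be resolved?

My best bet is that magnitude tracking is biased, and it can err in either direction. Displacements are a small fraction of a voxel, so where tissue has little texture, regularisation fills in the answer and tends to read low, while brightness changes mistaken for motion can read high. Both can preserve timing while changing amplitude by region and person.

Check these in order:

- Test tracking bias by shifting a cine frame by 20 to 200 microns using Fourier interpolation, adding realistic noise and tracking it. If the regions that under-recover match those that disagree, reduce regularisation or restrict analysis to textured tissue.
- CSF partial volume can inflate either method. Erode the masks by two voxels and see whether agreement improves. If the cine reads higher and you use phase-based optical flow, check voxel size too. Voxels coarser than about 1.8 mm can inflate its estimates, possibly because more of them mix tissue with fluctuating CSF signal. Rescan one participant at 1.2 to 1.8 mm to check.
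- Background phase offsets accumulate on integration. Subtract each voxel's mean velocity over the full cycle, since tissue must return to its starting point. For new scans, use a VENC of about 2 to 5 cm/s.
- Coarse temporal sampling flattens the brief systolic peak. Compare acquired temporal resolution rather than reconstructed frame count, filter both series to match, and integrate using each scan's actual RR interval.

Throughout, compare the same direction, reference frame and region, using peak-to-peak amplitude. Avoid a global correction factor, since the bias varies.

If disagreement persists, use DENSE or a phantom with known motion as the reference. Meanwhile, I would trust corrected phase contrast more for amplitude in deep tissue.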